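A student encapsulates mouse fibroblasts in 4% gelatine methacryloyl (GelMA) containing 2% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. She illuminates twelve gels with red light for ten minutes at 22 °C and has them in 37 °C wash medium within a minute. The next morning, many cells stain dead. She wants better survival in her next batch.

**Why was working quickly not enough?**

Most DMA can remain unreacted after a brief cure, and warmth sharply increases its toxicity. Her wash warmed the cells before the monomer could escape.

**What should she do instead?**

She should cure at 4 °C, give one or two ten-minute washes at 4 °C, and change the medium before warming. Evidence for this is narrow, so she should compare survival against bench-cured gels.

**What else might change?**

Some GelMA gels become stiffer if chilled before illumination. She should standardise the chilling time and measure stiffness in both groups.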